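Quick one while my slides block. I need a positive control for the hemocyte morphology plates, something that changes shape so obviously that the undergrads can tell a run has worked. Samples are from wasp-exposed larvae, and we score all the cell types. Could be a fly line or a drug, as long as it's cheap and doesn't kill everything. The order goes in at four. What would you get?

Get cytochalasin D. It disrupts actin in all hemocyte types, needs no crosses, and turns flat, spread cells into collapsed or spiky ones that a beginner can spot. The change is especially striking in big lamellocytes. One milligram will last for many plates.

Make a 10 mM stock in DMSO and freeze small aliquots at minus 20, protected from light. Let the hemocytes spread for 30 to 45 minutes, add drug to about 5 micromolar for 20 to 30 minutes, then fix and stain with phalloidin as usual. Adding it after spreading keeps more cells on the plate, and such a short exposure should kill few. On the first run, try 1, 5 and 10 micromolar beside a matched DMSO well, and keep the lowest dose that is unmistakable. Wash gently, since treated cells lift more easily.

Latrunculin B at a few micromolar is a good substitute if it is cheaper or ships sooner, though it loses activity in serum. A fly line is only better if you need to show that the crosses and Gal4 worked. For that I would use UAS-Rac1 with a broad hemocyte driver, but it also changes cell numbers and is harder to score. For lamellocytes alone, Tep4-Gal4 driving frl RNAi makes them star-shaped, whereas WAVE or Arp2/3 RNAi leaves them looking normal.

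Add anhydrous DMSO to the order if you are low, and photograph the first good treated and untreated wells as a bench reference for the students.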